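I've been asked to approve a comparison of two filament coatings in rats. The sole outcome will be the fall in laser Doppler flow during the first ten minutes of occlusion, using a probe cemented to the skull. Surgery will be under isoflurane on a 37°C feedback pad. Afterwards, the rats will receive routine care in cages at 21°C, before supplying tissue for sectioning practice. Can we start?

People usually worry about the probe shifting, but cement takes care of that. What catches my eye is that the heating stops while the animals may still depend on it. Rats can go from 37°C on the table to about 34.5°C some 45 minutes after waking at 21°C, probably because their temperature control is slow to return. In an infarct study, that might protect the brain and distort the comparison.

These rats may well cool too. To bias a result, however, the cooling must come before the measurement is finished, and my flow readings will all be saved while each rat is still on the pad. Nothing in recovery can change them.

I'll approve it as written, randomise the coatings, and express each fall against that rat's baseline, with our usual postoperative care.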